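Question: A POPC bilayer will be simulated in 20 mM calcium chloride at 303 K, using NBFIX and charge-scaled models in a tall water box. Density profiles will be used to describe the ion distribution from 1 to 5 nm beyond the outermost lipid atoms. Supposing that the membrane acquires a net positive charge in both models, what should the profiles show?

Model answer: Sorting by location can confuse things attached to a surface with things beside it, much as antibodies that stick to surrounding matrix get selected as cell binders. The confusion needs both populations to be present in the region measured. Among phosphatidylcholine headgroups they are, and similar calcium profiles can mask much weaker direct binding with NBFIX.

This window, however, starts well beyond contact range. It contains only the diffuse layer, for which a density profile is the appropriate measure. Read the curves in the ordinary way. Both should show chloride enriched and calcium depleted, relaxing towards bulk values with distance, with the size and reach of the departures depending on each model's net surface charge and ionic charges.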